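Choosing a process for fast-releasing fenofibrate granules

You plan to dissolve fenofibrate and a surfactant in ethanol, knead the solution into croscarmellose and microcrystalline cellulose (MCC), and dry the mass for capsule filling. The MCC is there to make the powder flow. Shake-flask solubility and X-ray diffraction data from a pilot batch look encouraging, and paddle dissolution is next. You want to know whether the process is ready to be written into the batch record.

Settle when the MCC goes in before you fix the process. Drying a drug solution with MCC can make release slower or faster than that of a dry blend. Your pilot data cannot tell you which, because a highly soluble, mostly amorphous preparation can still release slowly.

Begin with a batch in which the MCC never meets the solvent.

1. Dissolve 1 part drug and 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil in minimal ethanol.
2. Knead this into about 2.5 parts croscarmellose alone.
3. Dry for a day at 40 °C and sieve to roughly 0.3–0.85 mm.
4. Blend in dry MCC until Carr's index, 100 × (tapped density − bulk density) / tapped density, is near 20% or lower. This may take around ten parts.
5. Make two controls: a dry blend, and an identical composition with the MCC added before drying. Use the same sieve fraction for both granulations.
6. Run dissolution on all three in triplicate and rank them at an early point, such as ten minutes.
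7. Keep the fastest route and set its surfactant level from early dissolution.

Where drying with MCC holds release back, adding it last can roughly double the early amount dissolved, while extra surfactant may achieve nothing.

If the granulations have similar solubility but different release rates, consider a matrix effect. Look for aggregates by electron microscopy, and estimate cellulose crystallinity as 100 × (I22.5 − I18) / I22.5, using diffraction intensities at those 2θ angles with copper radiation. Aggregates and a raised value are clues, with no proven causal role.

Support for this recipe is limited to ezetimibe, and laboratories disagree about the effect of drying with MCC. Let your own three curves decide for fenofibrate. Recheck if you move to a surfactant-free medium, a soluble filler, less MCC or finer granules.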